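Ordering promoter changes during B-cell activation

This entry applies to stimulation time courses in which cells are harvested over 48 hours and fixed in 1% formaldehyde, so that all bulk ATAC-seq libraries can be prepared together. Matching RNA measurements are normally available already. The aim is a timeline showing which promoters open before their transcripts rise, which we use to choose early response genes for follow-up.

1. Plan to tagment at 55 °C instead of the 37 °C used for unfixed cells. Formaldehyde flips the response to heat, so a temperature that lowers native transcription start site enrichment raises it about 1.5-fold here. Faint early openings are easier to miss without that contrast.

2. Test spare nuclei at each temperature, because the gain is not established for every cell type. Weigh enrichment, mitochondrial share and nuclear reads in shared peaks together, since the last barely moves.

3. Incubate 20,000 permeabilised nuclei in a 20 µL Tn5 reaction for 30 minutes, unshaken. Use your chosen temperature for every time point, because switching alters apparent motif accessibility and could mimic regulation.

4. Add 60 µL of 10 mM Tris, pH 8.5, with 0.067% SDS and 1.33 mg/mL proteinase K. Shake at 1,000 rpm and 65 °C for 15 hours to release the crosslinked DNA, then purify.

5. Book at least double the nuclear depth required, adjusting from your test. Around half the reads may be mitochondrial, and heat increases their share.

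6. Reconsider 37 °C if the project turns to enhancers, which it covers slightly better.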